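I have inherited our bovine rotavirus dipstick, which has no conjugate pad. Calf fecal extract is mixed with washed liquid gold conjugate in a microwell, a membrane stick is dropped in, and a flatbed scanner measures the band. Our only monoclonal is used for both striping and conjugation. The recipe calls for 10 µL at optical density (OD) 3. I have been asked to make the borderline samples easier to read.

I am tempted to pipette in more gold, but I should consider the order of binding. The detector has the whole time in the well to occupy epitopes, while the stripe gets a brief chance at those same sites. Removing the pad has not removed that competition. Heavier coating or extra particles could send labeled virus straight past the band, even though the virus is multivalent and the conjugate is washed.

I need to vary both. I will find the lowest loading that protects OD 1 gold from salt, prepare 0.5, 1, 1.5 and 2 times that amount, and inspect the spectra for aggregation. Each preparation goes into wells at OD 0.5, 1, 2, 3, 4, 6 and 8, always in 10 µL, with duplicate borderline and negative extracts.

I cannot borrow an optimum, since the masking evidence is thin and labs differ. Mine could sit near OD 0.5, or signal could climb until background caps it at OD 4–6. I will keep the darkest stable combination with clear negatives, test further if it lies on a boundary, and verify any gain with replicated dilutions.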